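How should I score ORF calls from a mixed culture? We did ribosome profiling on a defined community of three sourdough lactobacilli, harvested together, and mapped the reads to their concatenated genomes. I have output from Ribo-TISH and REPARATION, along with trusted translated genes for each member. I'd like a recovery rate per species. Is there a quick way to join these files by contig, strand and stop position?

That join would flatter Ribo-TISH. It tends to call small pieces within bacterial genes, and even a tiny in-frame piece has the right stop. Growing the species together doesn't change that geometry.

Instead, make the call and the coding region cover 70% of each other. For each species, run this and divide by its trusted gene count:

`bedtools intersect -u -s -f 0.7 -r -a member_cds.bed -b predicted.bed | wc -l`

Report `-f 0.01` and `-f 0.9` alongside it. Steady rates suggest roughly full-length calls. A collapse suggests truncation, which you can verify by browsing the genes that dropped out.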